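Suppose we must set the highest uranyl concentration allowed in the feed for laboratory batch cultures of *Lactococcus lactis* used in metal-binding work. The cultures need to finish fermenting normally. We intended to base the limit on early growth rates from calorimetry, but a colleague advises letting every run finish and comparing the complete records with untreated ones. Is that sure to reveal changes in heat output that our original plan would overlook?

Early rates alone can set the limit too high. In one strain of this species, uranyl spares initial growth while cutting down the second metabolic peak. To see how a rate can miss so much, start with the signal.

1. Growth releases heat. For a small inoculum, cumulative heat H tracks biomass formed, and heat flow is P = dH/dt.
2. During exponential growth, P = r·H. The initial slope of P against H is therefore the early rate r.
3. Let H0 be the extrapolated heat at nutrient exhaustion, so H0 − H represents nutrient remaining. With saturating uptake, r = r0·(H0 − H)/(H0 − H + Hf), where r0 is maximal rate and larger Hf means weaker apparent affinity.
4. Substitution gives P = r0·H·(H0 − H)/(H0 − H + Hf).
5. At small H, the slope becomes r0·H0/(H0 + Hf). Increases in r0 and Hf can cancel here while changing the curve further along. A second phase has its own parameters, which this slope does not measure at all.

So yes, complete records will reveal late changes in heat flow that exceed replicate scatter, at the doses and in the medium tested. They will not identify the cause.

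Run vehicle controls and doses spanning the proposed range in your working medium, in triplicate from one inoculum. Continue to near baseline, subtract cell-free uranyl blanks, and overlay P against H. Compare initial slopes and later peak heights and positions, keeping time plots for lag.

Fitting step 4 is optional, with no proven advantage over those peak measurements. If you fit, treat phases separately, exclude transitions and tails, and report all three parameters as descriptions of shape.

Set the feed limit at the highest tested concentration up to which lag and every phase remain within the control's scatter.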